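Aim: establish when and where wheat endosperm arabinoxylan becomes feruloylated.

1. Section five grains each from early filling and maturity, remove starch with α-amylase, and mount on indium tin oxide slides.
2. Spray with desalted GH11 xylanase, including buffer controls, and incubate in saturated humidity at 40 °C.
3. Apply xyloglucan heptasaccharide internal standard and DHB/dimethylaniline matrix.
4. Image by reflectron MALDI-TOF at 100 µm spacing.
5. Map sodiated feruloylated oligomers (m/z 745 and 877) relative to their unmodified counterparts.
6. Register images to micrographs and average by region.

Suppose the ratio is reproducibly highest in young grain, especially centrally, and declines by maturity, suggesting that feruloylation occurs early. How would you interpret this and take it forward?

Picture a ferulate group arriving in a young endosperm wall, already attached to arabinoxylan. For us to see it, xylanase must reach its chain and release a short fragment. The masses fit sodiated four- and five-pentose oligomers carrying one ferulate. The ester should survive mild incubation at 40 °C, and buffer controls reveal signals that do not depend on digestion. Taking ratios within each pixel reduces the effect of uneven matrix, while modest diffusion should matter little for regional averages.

But could xylanase release anything else at those masses? Xylans can also carry acetyl esters. A pentose plus an acetyl adds 174 daltons, two short of ferulate's 176, so singly acetylated five- and six-pentose oligomers fall at 743 and 875. Their M+2 isotopes, roughly a tenth as intense, land about 0.01 dalton from our targets, too close for ordinary reflectron imaging to separate.

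Ferulate is a rare substituent in endosperm. If young walls are heavily acetylated, those isotopes could outweigh the real signal, and declining acetylation would look like declining feruloylation. The pattern would be reproducible and absent from the buffer controls, since it too needs xylanase. Strong 743 and 875 peaks in our young-grain spectra would point that way.

I would withhold the early-feruloylation conclusion and image adjacent sections from both stages with xylanase plus an acetylxylan esterase, checked on a standard to ensure it spares ferulate. Alkali would strip both esters. We should interpret the ratio only where 743 and 875 have vanished and 745 and 877 persist.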